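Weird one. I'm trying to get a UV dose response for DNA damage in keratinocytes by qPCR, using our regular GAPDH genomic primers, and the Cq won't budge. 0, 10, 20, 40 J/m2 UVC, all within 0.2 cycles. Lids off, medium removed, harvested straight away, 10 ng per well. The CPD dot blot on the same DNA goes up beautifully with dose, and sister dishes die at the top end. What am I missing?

Your amplicon is almost certainly too short. At 40 J/m2 you expect only a few lesions per 10 kb of strand, so roughly 97% of 100 bp templates are undamaged, which shifts Cq by less than 0.1 cycles.

1. Amplify 10 to 15 kb with a long-range polymerase, using published human HPRT or beta-globin damage assay primers and about 15 ng of gently extracted DNA.
2. Stop around 26 to 28 cycles, checking that a half-input control gives about half the product and a gel shows one band.
3. Quantify with PicoGreen and normalise to your short GAPDH assay. Lesions per strand equal the negative natural log of the treated/untreated ratio.

Add 2.5 and 5 J/m2, since your top dose may leave little product. If long PCR proves troublesome, a CPD ELISA will give you a relative dose response.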